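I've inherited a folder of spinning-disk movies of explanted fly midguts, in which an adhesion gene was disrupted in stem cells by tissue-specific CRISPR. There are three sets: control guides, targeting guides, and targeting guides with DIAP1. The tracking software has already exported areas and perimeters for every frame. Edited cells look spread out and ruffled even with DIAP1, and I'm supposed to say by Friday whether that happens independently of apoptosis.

I need a fourth set, with control guides plus DIAP1. That protein can make these stem cells bigger without any editing, and bigger cells tend to be more ruffled in any genotype. Filming them live removes neither problem. Spreading only counts as independent of apoptosis if it exceeds that new baseline, and a tie settles nothing. For ruffling, I'll plot each cell's median 4π × area/perimeter² against its area. If they're related, I'll compare similarly sized cells across the sets, with guts as replicates. Friday's answer will have to be provisional.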